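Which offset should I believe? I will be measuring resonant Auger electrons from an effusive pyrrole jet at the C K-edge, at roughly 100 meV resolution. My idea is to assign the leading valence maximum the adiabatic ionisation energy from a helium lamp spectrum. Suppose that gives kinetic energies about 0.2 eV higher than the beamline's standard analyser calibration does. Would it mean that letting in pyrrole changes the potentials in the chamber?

That result would not establish a change in potentials. It has just the sign you would get by assigning the wrong vibrational peak.

In your lamp spectrum, the first band (D0) is dominated by its vibrational origin. On the carbon resonance, at your sort of resolution, that origin becomes unidentifiable, probably because nuclear motion in the core-excited state moves intensity elsewhere. The maximum you see may therefore belong to vibrationally excited ions. Their electrons are slower, so giving them the origin's energy pushes the entire kinetic energy scale too high.

Here is how to sort it out.

First, take a valence spectrum several eV below the resonance, then one at each excitation energy you want. Use exactly the same slits and pass energy. The lamp spectrum cannot replace this, since it comes from different conditions.

Next, use calibrated photon energies to put them on one binding energy plot, and resist lining up the peaks. This plot tells you the most. If the origin is clear below resonance and lost on it, the band has really been reshaped. If you cannot find it in either, resolution or signal is limiting you.

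Then pick the reference. An origin that is still resolved and securely assigned is fine, however much it has weakened. Otherwise, start with the prominent D1 peak at 9.2 eV, as the second band's envelope changes much less. Make sure you can measure it in every trace and that it stays put to the accuracy you need.

Finally, add Δ = (hν − BE_ref) − KE_ref to your kinetic energies. BE_ref is that feature's binding energy in the direct spectrum, and KE_ref is its measured kinetic energy. Your error bar should include any peak movement and the precision of BE_ref. If neither band is stable, use a calibrant gas or the matched off-resonance spectrum.

Use the offset from that checked reference, and investigate the chamber only if a disagreement remains.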